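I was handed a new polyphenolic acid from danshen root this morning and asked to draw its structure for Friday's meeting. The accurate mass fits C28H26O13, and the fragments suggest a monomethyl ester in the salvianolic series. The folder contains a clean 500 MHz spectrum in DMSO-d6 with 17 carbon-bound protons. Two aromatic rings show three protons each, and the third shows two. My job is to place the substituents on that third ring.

Before drawing anything, I should read that count as at least 17. These acids can lose aromatic or oxymethine signals to broadening while everything else stays sharp, so my third ring may carry another proton. I will add a few microlitres of D2O to the tube, rerun it and count again, watching especially for peaks that emerge. If signals are still missing, I will collect HSQC and HMBC at about 328 K, since carbons can hide at room temperature too. Recovery is sparsely documented, so I will check my totals against the formula before placing substituents.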